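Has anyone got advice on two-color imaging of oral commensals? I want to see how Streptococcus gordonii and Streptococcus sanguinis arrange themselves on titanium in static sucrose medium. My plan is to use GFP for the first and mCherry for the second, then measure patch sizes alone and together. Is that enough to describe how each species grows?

First establish that each labeled strain looks like its unlabeled parent. In S. mutans, a clinical isolate can make a lawn with a GFP construct yet aggregate with an mCherry construct. Whether that extends to your species is unsettled, so check before calling patchiness a species trait.

Grow parents and derivatives on titanium in three independent antibiotic-free cultures, with additional derivative cultures under any selection you plan. Confirm fluorescence and image at least five locations per sample using a shared stain. For a consistent mismatch, try the other reporter, then a new transformant, vector or marker, rechecking each time.

Why would labeling matter? The mCherry protein might contribute, but that is unproven. The plasmid, resistance marker, antibiotic or a mutation in the transformant could also explain it. Your comparison will not identify the cause, and you do not need the cause to reject an altered strain.

Mix passing strains 1:1 at the single-species total inoculum, and compare each with the same strain alone. If both species pass in both colors, repeat with the colors reversed.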